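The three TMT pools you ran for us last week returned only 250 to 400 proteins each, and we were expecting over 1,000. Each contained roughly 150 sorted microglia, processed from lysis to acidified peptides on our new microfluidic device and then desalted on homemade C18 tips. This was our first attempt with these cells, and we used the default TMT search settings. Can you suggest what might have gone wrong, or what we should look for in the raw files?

My first suspect is peptide loss, especially on the C18 tips, followed by incomplete labeling. Microglia are small, so 150 cells may supply only around 5 to 15 ng of protein, and 1,000 proteins leaves little room for loss.

Start by repeating the search with TMT variable on lysines and peptide N termini, since the usual fixed settings miss underlabeled peptides. Confirm TMT versus TMTpro, and remove fixed cysteine alkylation if you skipped that step. Then check these possibilities:

- Weak peptide signal, with injection times at their maximum, suggests losses. Use a single small C18 plug or load directly onto a trap column. Acetonitrile from labeling must be below about 3% before loading, and missing early peptides would suggest it was too high. Also check that the device empties fully, since gas released on acidification can block outlets. If it's PDMS and channels bubble or darken after hydroxylamine and acid, try quenching with 50 mM Tris final, pH 8, for an hour before blaming carbon dioxide from TEAB.
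- Labeling below about 95% suggests hydrolyzed reagent, low pH or competing amines. Use fresh TMT in 50 mM HEPES, pH 8.5, and avoid Tris and ammonium bicarbonate until labeling is finished.
- Strong signal with few identifications suggests contamination. Dominant albumin calls for washing and sorting in protein-free PBS. Peaks spaced by 44 Da indicate PEG or related detergents, which you can trace with a device blank.
- Missed cleavages above roughly 25% suggest poor digestion. Try trypsin/Lys-C at 10 to 20 ng/µL.
- Good precursors with sparse fragment spectra point to our acquisition method. We should then use MS2 quantification with injection times around 150 to 250 ms.

Before sorting again, split a labeled standard digest into 10 ng portions. Have one injected directly, pass one through a tip, and put one through the device and a tip. That separates instrument sensitivity, cleanup loss and device loss in three runs.

If all three look good, count the cells that actually reach the device, as sorter counts can overstate delivery. A carrier channel of 500 to 1,000 microglia should also improve depth, at some cost in quantitative accuracy.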